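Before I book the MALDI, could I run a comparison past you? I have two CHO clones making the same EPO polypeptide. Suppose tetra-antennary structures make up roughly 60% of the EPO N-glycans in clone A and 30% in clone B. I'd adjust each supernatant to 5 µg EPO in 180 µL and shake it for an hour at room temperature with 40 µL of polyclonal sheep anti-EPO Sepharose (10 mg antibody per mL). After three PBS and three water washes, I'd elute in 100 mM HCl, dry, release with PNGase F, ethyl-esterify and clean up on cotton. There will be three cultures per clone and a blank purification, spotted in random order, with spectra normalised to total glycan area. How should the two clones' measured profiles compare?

Let's put the amounts side by side. Five micrograms of EPO is roughly 0.2 nmol, carrying about 0.5 nmol of N-glycans. The beads carry 400 µg of antibody, or roughly 5 nmol of binding sites, so we need only a few percent to be active and EPO-specific. With EPO near 1 µM, an hour of shaking is reasonable. Even if capacity ran short, we would mainly lose signal, because a polyclonal antibody is unlikely to select glycoforms strongly enough to erase a twofold difference.

That antibody also carries roughly 5 nmol of its own glycans, ten times our analyte. If 0.1% leached, it would contribute about 1% of the glycan pool, while 1% leakage would contribute about 10%, turning 60 and 30 into roughly 55 and 27. The antibody is covalently attached, and we digest the eluate away from the beads, so heavy contamination is unlikely. With similar EPO recovery it would dilute both clones alike, and your blank would show it as mostly neutral biantennary glycans.

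Next we have the acid, at about pH 1, which can remove sialic acids. Substantial hydrolysis takes tens of minutes at around 80 °C and is far slower at room temperature, so brief elution and prompt, unheated drying should cost little. Losing a sialic acid also leaves the number of antennae unchanged, and ethyl esterification protects those remaining during MALDI.

We should therefore see clone A with about twice the tetra-antennary share of clone B, near 60% against 30%, with B correspondingly richer in less-branched structures. The exact percentages may shift because MALDI response varies with mass, and composition alone cannot distinguish an extra antenna from a LacNAc repeat, but the contrast should be clear. Sum each class across its sialylation states, and go ahead and book the instrument.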